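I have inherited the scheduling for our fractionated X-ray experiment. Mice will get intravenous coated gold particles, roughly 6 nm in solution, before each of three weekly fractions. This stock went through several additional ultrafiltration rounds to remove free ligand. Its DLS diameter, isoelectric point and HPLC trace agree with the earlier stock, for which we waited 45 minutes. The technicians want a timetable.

I cannot justify 45 minutes from those matches. Extra filtering may have removed the smallest particles, and DLS can overlook a 1–2 nm increase that sharply slows kidney clearance. I will compare the stocks by Taylor dispersion analysis. Even if they agree, I need gold levels in blood, tumor and neighboring tissue for both, at treatment dose, from three mice each at 45 minutes, 1, 4 and 24 hours and 7 days. Each fraction belongs where blood and neighboring tissue have cleared but tumor gold is still high.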